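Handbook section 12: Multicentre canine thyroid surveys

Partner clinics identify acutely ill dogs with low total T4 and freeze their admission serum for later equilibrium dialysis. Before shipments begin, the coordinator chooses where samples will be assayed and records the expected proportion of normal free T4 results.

Coordinators usually borrow the percentage for all sick dogs, which is inflated by animals with normal total T4.

1. Choose one laboratory and kit, and thaw once, because measurement conditions can shift the proportion greatly.
2. Obtain that laboratory's figures for sick euthyroid dogs with low total T4, because findings elsewhere conflict and may not transfer.
3. Failing that, record "about 40% to nearly all", because the variation remains unexplained.
4. Resample recovered dogs two to four weeks after discharge, because illness alone can lower free T4.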